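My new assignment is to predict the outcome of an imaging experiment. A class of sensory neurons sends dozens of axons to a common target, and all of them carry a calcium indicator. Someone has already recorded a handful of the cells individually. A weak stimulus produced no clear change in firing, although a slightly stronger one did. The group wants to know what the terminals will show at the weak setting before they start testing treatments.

Weak stimuli add a few spikes to noisy spontaneous firing. Electrodes sample that increment cell by cell, while terminal imaging combines dozens of cells every trial, so I expect a small signal despite the flat recordings. I'll check d′ = Δr√N/σ, using a plausible rate increase, the axon count and the trial-to-trial standard deviation. That is a ceiling, and direct evidence is thin, so I'll verify that whole-region ΔF/F, averaged per animal, beats the blank and grows with intensity. Treatments will need spike dose-response curves too, because terminal calcium doesn't always track firing.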